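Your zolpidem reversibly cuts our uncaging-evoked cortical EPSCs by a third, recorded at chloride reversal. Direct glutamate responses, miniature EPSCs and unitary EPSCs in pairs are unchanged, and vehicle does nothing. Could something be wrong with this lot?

The lot is probably fine, since this is what working zolpidem could do to an uncaging map. Holding at chloride reversal hides GABA-A current in the recorded cell, but the presynaptic neurons still feel it. Each flash also fires nearby parvalbumin (PV) interneurons, which spike first and can stop their excitatory neighbours from firing. Their synapses are rich in the α1 receptors that zolpidem favours, so my bet is that you're getting fewer presynaptic spikes per flash. Minis and direct responses don't need those spikes, and in pairs you force them with current injection, so all three would be spared.

The quickest test is to record cell-attached from excitatory neurons in the source layer and uncage over and around their somata at your mapping power, before, during and after zolpidem. About five to eight cells should show whether there are fewer spikes or fewer effective sites. Avoid whole-cell here, because it changes their chloride. If firing falls by roughly a third, you have your explanation, though other interneurons could contribute. To test PV cells specifically, express halorhodopsin in PV-Cre mice and give 593 nm light from 7 ms before to 60 ms after each flash. If they're responsible, the map should grow and zolpidem's effect should shrink.

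If firing holds up, the next candidate is a polysynaptic component that stronger inhibition removes. Reanalyse your existing traces for a selective loss of late events, and check whether cells fire when you uncage far from their dendrites. If so, lower the power and use 4 mM calcium and 4 mM magnesium with about 5 µM CPP.

To check the drug itself, add 1 to 10 µM flumazenil, which should reverse a benzodiazepine-site effect. Run it alone too. Gabazine at 10 µM should also prevent the effect, but disinhibited slices usually burst too much to map. Only if the reduction survives these would I make fresh stock and try another lot. Check your concentration as well, since around 100 nM favours α1 receptors, while 1 µM also recruits α2 and α3.

If you need to compare synaptic input across conditions, adjust the laser power in zolpidem until presynaptic firing matches baseline, and see whether the map recovers. Check each source layer, since the suppression can differ between them. Keep the cage concentration identical throughout, because MNI-glutamate itself antagonises GABA-A receptors.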